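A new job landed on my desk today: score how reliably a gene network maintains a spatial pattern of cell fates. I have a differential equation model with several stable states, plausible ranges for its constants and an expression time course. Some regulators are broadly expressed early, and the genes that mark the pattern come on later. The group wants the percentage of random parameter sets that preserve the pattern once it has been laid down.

I should start the early regulators at their own steady state, solved afresh for each parameter set. If I zero them, the model spends its opening phase making molecules the tissue already has. An activator can outrun a missing repressor and flip a cell for good, which could cut my percentage severalfold. One shared background will not do, because resting levels move with the sampled constants.

I will use the time course to list what is present at the starting stage, leaving out anything absent or whose induction is under test. Next I will isolate that subnetwork in one cell, hold the later inputs at zero and find where its derivatives vanish. A root finder avoids mistaking a point on an oscillation for equilibrium, and multiple guesses help check uniqueness. The answer goes into every cell except those where the pattern genes repress these regulators. Then I can seed the pattern.

I cannot assume the size of the gain, as the support comes from one segment polarity model. Equilibrium is also only an approximation, and it may make the test easier. I will report this start beside the zero start, using identical parameters.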